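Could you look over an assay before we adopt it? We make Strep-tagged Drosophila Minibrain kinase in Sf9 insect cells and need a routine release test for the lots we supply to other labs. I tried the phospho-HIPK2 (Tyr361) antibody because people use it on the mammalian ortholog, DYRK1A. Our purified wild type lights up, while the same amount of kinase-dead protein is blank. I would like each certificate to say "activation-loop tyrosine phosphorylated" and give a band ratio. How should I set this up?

Hold that wording until you have tested Minibrain with its activation-loop tyrosine changed to phenylalanine. Your negative control eliminates autophosphorylation throughout the protein, so it cannot reveal which residue produces the band. The mammalian precedent is also weak support, since this antibody detects bacterially made DYRK1A even when Tyr321 is replaced. Other phosphotyrosines are the likely reason. Their share of the normal signal is unknown, and you will need to check the fly protein directly.

1. Produce the phenylalanine mutant, wild type and kinase-dead protein in parallel Sf9 cultures. Use your production host because its own kinases may add phosphates, and validation in bacteria may not carry over.

2. Load the three side by side. Try the HIPK2 reagent and other candidates, and include a general phosphotyrosine antibody. Let those blots decide your purchase, whatever the catalog says.

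3. Measure total Minibrain through the Strep tag. Correct each phospho-band for the kinase-dead background, then divide by the tag reading. Leave the ratio out if the tag is barely detectable.

4. Drop any antibody that still sees the phenylalanine mutant from consideration as a loop assay. Do not use that lane as a blank to calculate percent phosphorylation, because the substitution may also shift the enzyme's activity toward other sites.

5. When an antibody misses the mutant, verify that the mutant carries more general phosphotyrosine than the dead protein does. That indicates continued autophosphorylation and makes the missing band informative. An antibody passing both checks can support your proposed wording.

6. If none passes, or the mutant appears inactive, have the site mapped by tandem mass spectrometry in any lot for which you claim it.

Until then, certify "activity-dependent signal with phospho-HIPK2 (Tyr361) antibody, consistent with tyrosine autophosphorylation; residue not determined." That still gives recipients useful evidence that the kinase folded into an active form.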